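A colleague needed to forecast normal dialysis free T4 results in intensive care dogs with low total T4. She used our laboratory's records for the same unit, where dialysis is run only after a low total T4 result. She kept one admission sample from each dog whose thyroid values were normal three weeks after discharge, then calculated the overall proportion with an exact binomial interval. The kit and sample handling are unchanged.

Her forecast is sound. An overall proportion overstates this subgroup's normal results when it includes dogs with normal total T4. Here dialysis is run only after a low total T4, so her records already match her target. Retesting after recovery also confirmed euthyroidism, which low values during illness cannot rule out. Without these records, she would need to allow for roughly 40% to nearly 100%, as findings vary between laboratories and measurement conditions for unsettled reasons. She should use her estimate unadjusted and check it against incoming results.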